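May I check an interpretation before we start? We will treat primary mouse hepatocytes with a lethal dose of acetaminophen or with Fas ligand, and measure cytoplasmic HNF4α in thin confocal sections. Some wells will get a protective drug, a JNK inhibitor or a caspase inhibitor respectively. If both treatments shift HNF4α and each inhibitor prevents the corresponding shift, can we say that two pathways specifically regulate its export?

Out-of-focus nuclear light often gets blamed for cytoplasmic signal, but thin confocal sections largely dispose of that.

The weak link is that your test of regulation also stops the cells from dying. Anything that happens as a side effect of death, including a general loss of nuclear proteins, can vanish when death is blocked. Your two inhibitors could therefore give precisely that result with no machinery directed at HNF4α, and you would have overstated the case twice. You could say that the shifts are inhibitor-sensitive and that their specificity is untested.

Nor need the answer be the same for both treatments. Another nuclear receptor, RARγ, moves independently of RARα in response to TNF plus Smac mimetic, although the pair move together in response to TNF, cycloheximide and z-VAD. Whether HNF4α behaves like this needs checking.

Pick a related receptor of similar size that is nuclear in resting hepatocytes and isn't expected to share the regulation. Failing that, take an unrelated soluble nuclear protein, avoiding histones and lamins. Stain it in every condition, inhibitor wells included, at matched times before rupture. Quantify both proteins' cytoplasmic fractions against untreated replicates and verify by fractionation. Claim selectivity only for a treatment under which HNF4α leaves and the comparator doesn't.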